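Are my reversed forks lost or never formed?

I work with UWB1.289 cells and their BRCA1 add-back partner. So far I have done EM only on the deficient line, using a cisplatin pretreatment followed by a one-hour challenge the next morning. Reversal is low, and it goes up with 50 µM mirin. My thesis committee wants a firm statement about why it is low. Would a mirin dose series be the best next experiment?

Run a fiber degradation assay, and do your next EM on the add-back line without mirin. A dose series would retain the same ambiguity at every concentration. Besides protecting regressed arms, mirin suppresses detectable gaps behind forks and may turn repriming forks toward reversal, so either explanation allows a rescue.

For fibers, pulse IdU for 20 minutes, follow with CldU and cisplatin for 60, and measure the IdU segment of dual-labeled tracks. Challenge alone should shorten it by around 30% in deficient cells, in a mirin-sensitive way. If that persists after pretreatment, you have support for degradation.

For EM, compare challenge alone with pretreatment plus challenge in both lines. Add-back cells preserve reversed forks, so even a modest, reproducible decrease matters. Combined with intact fibers and more internal daughter-arm gaps in pretreated deficient cells, it supports reduced formation. Verify gaps with S1 nuclease, and see whether depleting PRIMPOL restores degradation.

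Tell your committee that fibers overlook short resection and that redirection remains hypothetical. Rescoring your existing images will show whether mirin reduces gaps in your hands.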